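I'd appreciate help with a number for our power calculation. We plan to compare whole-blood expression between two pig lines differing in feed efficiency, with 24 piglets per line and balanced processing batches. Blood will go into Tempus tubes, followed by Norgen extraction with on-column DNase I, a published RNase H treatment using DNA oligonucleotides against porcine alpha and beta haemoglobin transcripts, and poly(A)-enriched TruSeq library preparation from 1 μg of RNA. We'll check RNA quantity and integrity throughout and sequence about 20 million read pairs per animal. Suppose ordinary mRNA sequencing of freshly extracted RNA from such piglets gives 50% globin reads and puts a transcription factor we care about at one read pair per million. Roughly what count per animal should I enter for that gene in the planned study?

I start with 20 read pairs per animal without depletion. Since half of that library is globin, the gene represents two per million non-globin pairs, and perfect depletion would give 40 at the same depth.

If the study returned far fewer despite good RNA quantity and integrity, where would I look? My first suspect would be nonspecific damage during the RNase H treatment. Poly(A) selection discards everything upstream of a break, while integrity scores mainly report on ribosomal RNA. However, with sequencing depth fixed, losses shared by all transcripts largely cancel. To erase the gain, this gene would have to lose half its representation relative to other messages. That could happen with an unusually long transcript in substantially degraded RNA, or a chance match to an oligonucleotide, but nothing here suggests either. I would expect some 3′ bias and a much smaller effect on the gene's total count.

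My other suspect would be incomplete depletion, which those checks would also miss. Carried-over DNase could destroy the DNA oligonucleotides, but on-column digestion is followed by washes, so substantial carryover is unlikely. The oligonucleotides are designed for pig globins, and cleavage separates the globin message from its tail, allowing poly(A) selection to remove it. If globin remains at roughly 5 to 15% of reads, I get 38 to 34 pairs, which barely changes the planning figure.

I would enter about 36 read pairs per animal, with 40 as the ideal value. That assumes your one per million and your 20 million use the same denominator. If the former refers to gene-assigned pairs and the latter to raw pairs, multiply by your assignment rate, giving about 27 at 75%.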